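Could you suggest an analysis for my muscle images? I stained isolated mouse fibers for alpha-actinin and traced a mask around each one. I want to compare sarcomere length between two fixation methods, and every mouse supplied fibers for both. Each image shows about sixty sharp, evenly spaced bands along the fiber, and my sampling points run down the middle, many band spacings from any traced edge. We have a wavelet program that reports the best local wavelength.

Most people would simply run the program and compare the mean wavelengths, and that is right here. A mask can drive the fit when its contents are nearly featureless, in which case you would first test against a uniformly filled mask. Your sixty clear bands, sampled away from the edges, remove that concern. Search a range bracketing the visible band spacing, average within fibers and then within each mouse and fixation method, and run a paired test across mice. Report the difference in sarcomere length with its confidence interval.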